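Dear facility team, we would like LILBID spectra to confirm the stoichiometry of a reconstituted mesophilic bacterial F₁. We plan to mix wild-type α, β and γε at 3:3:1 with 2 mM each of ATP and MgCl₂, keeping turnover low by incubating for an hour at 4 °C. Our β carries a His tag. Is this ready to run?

Dear colleagues, we paused at "keeping turnover low", since a measure that suppresses one activity can disable another that uses the same parts. For F₁, the concern is a disturbed nucleotide site. AMP-PNP or a catalytic-arginine mutation can leave the complex at α₂β₂γε, falsely suggesting that assembly needs hydrolysis. Reports are mixed, so each analogue or mutant needs its own check.

Your sites, however, are wild type and will hold ATP, and an hour in the cold is the normal recipe for complete rings. Please go ahead. As usual, keep ATP and magnesium in the ammonium acetate buffer, and send us the tagged subunit masses so that we can assign α₃β₃γε.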